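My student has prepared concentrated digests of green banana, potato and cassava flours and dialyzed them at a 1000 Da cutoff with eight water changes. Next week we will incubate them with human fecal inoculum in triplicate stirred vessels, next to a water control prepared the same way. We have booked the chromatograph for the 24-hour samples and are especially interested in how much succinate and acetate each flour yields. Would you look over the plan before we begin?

Each final concentration arises from three things: the acid present at the outset, plus what the microbes release, minus what they use. The first can differ among flours, because even thorough dialysis may leave acids behind. Your water control misses that contribution, so finishing above it does not demonstrate a yield.

The most valuable change is to book twelve more injections, one for every vessel directly after inoculation. Spin those samples down immediately and freeze the supernatants. For each acid, find the vessel's change, C(24) − C(0), and subtract the mean change in the controls. Show the initial concentrations and replicate uncertainty beside the results. A vessel whose concentration falls has consumed acid overall, however high it ends.

Since succinate can rise and fall within a day, add a few intermediate collections as well.

Reports of acid retention are sparse and its cause is unsettled, so I cannot say whether eight changes suffice. Your student can check this week by assaying each digest and multiplying by its volume fraction in the vessel, which predicts how much acid it will add.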